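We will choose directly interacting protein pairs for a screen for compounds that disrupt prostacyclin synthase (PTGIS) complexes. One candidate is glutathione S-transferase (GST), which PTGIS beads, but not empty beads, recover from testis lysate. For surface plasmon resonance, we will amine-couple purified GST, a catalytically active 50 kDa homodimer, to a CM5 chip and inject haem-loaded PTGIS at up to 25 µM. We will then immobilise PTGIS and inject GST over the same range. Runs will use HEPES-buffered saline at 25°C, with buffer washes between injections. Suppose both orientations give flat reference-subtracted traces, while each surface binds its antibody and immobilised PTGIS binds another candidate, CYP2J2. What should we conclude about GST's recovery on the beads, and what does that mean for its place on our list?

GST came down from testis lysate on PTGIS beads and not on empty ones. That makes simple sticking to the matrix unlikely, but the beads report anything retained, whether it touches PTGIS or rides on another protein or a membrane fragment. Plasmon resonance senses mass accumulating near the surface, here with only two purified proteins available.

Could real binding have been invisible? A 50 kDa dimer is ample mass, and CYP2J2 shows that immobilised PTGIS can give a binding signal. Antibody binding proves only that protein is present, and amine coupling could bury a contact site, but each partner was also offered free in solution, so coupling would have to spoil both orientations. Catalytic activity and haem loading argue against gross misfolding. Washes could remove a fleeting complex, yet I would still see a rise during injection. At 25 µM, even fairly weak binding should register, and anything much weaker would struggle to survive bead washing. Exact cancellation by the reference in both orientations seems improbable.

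So I believe the negative result, but exactly which molecule does it cover? Both runs use assembled GST, while identifying GST on beads does not tell me whether it arrived as a dimer. A noncovalent dimer can exchange with free subunits, and a concentrated purified stock will lie heavily on the assembled side. Beads left in lysate have time to gather even a minority of monomers. A PTGIS site at the subunit interface would therefore fit every observation, with no third component needed.

That is only a possibility, and nothing here ranks it against bridging. It does mean that the two orientations share a blind spot, so their agreement cannot establish that recovery is indirect.

I would keep GST on the list provisionally and split the dimer on the chip. After light amine coupling, a short low-pH pulse should wash away the subunit that is not attached. I would verify that about half the immobilised mass remains, then titrate PTGIS in neutral buffer, with an unrelated analyte to expose any acid-induced stickiness. Specific, saturable binding would qualify the monomer for screening, while another flat trace would justify dropping GST. Until then, I am sure only that the intact dimer binds poorly, if at all.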